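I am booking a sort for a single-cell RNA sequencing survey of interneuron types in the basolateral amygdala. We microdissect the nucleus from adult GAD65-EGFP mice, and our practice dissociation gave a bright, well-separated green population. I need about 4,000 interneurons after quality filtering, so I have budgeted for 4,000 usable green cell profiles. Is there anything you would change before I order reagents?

Aim for about 6,000 usable profiles, and classify each by Slc17a7 versus Gad1, Gad2 and Slc32a1. Despite this line's selectivity in cortex, roughly a third of its green basolateral amygdala cells appear to be principal neurons. They fluoresce themselves, so cleaner sorting will not remove them. Because the evidence is slim, first stain sections from several mice for CaMKII, find the positive fraction p among green cells, and revise your target to at least 4,000/(1 − p). Dissociation and gating will shift that share. Report excitatory and unresolved cells apart from interneurons.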